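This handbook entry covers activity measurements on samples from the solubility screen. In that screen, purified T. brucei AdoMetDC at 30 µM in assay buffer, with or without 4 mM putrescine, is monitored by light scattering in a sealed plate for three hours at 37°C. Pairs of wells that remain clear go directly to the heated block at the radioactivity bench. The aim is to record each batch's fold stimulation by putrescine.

Stimulation can be underestimated when this enzyme first encounters putrescine in the assay itself, because activation appears to develop slowly. These samples have already spent three warm hours with it, longer than the two reported to give maximal activity. Assay them straight away.

1. Transfer equal volumes from the paired wells into warm reaction tubes, so that both reactions contain the same amount of protein.
2. Set up enzyme-free blanks, because background counts matter with such a weak enzyme.
3. Include a freshly thawed sample without putrescine at the same concentration and temperature. It should match the putrescine-free well, since activity lost during the screen would distort the ratio.
4. Add a small volume of warm labelled substrate. Keep putrescine at 4 mM in the treated reaction so that its conditions do not change.
5. Seal at once with the trap fitted, because escaped CO₂ goes uncounted.
6. Quench with acid within the linear range, so that the trapped counts represent a rate.
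7. Subtract the blanks and divide the treated rate by the untreated rate. Enter this value in the batch record.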